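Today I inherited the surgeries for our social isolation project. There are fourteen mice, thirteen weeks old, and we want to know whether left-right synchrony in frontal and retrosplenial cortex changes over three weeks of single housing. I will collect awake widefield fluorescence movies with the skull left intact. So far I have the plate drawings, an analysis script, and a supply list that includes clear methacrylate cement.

My script pairs mirrored pixels, so one blemish ruins two locations. That makes me wary of the cement. Like cyanoacrylate, it will set whether or not I have finished chasing bubbles, and drying marks may show up afterward. I'll order NOA61, which waits for UV.

After gluing the plate, I'll give it ten minutes. Then I'll dab NOA61 onto the middle of the dry skull, clear it of air, settle a 10 mm coverslip on top, and fill around the sides. The lamp stays off until I can find no bubbles under the microscope. With the eyes covered, I'll cure for two to five minutes at 310–330 nm, having tested a drop, then cap and cement.

Should I clear the bone first? No, because urea/detergent would probably cloud mid-experiment, and EDTA buys no measurable vessel detail.

Not every lab finds this adhesive better, so I'll log obscured area and vessel visibility on day zero and weekly. Anything hidden gets masked on both sides.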